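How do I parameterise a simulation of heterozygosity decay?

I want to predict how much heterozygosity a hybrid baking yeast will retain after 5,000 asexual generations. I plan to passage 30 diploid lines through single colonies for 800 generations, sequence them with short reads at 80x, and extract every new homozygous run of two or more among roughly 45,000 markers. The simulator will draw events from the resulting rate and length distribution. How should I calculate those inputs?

Fit both inputs to tracts containing at least ten SNPs, adding smaller ones only when independently verified. In S288c/YJM789 hybrids, smaller tracts, chiefly those of two or three SNPs, sometimes contain genotypes that fail to match spores from the same line. High coverage and careful alignment do not prevent this, whereas tracts of ten or more agree with the spores. Your plan would pass any such calls to the simulator as real recombination. Whether ten is also the right boundary for your strain and caller is something to check.

1. Keep markers that are heterozygous in the ancestor, join adjacent newly homozygous calls, and record each tract's SNP count and physical length.

2. Build one set with a minimum of two SNPs and another with a minimum of ten. Filter on marker count alone, so that a 90 bp tract with eleven SNPs stays in.

3. For each set, calculate rate = events / (lines × generations). Your denominator is 24,000. Take the length distribution from the same set as the rate.

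4. Run the simulation with each. Long tracts may dominate the fraction of the genome lost, so the forecast could move much less than the event count.

5. If the forecasts lead to different conclusions, test about ten short tracts and a few longer ones. Sequence all four spores of a tetrad and look for 4:0 segregation. If the strain sporulates badly, Sanger sequence the evolved diploid alongside its ancestor.

6. Restore the short tracts that pass. A single discordant SNP leaves the rest of its tract open to question without disproving it. Validate a bigger sample before adopting a lower minimum throughout.

The filter also removes real events that span too few markers, so give the minimum with your parameters. Use the ten-SNP fit for your main forecast, and list the remaining short tracts as candidates.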